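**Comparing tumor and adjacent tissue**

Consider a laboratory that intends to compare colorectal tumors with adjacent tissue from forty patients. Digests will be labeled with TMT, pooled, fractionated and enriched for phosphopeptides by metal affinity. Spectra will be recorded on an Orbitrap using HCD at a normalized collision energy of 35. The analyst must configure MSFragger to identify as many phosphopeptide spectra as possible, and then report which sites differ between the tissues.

At collision energies of 35–37, the most matches come from a fully labile search, in which phosphate appears only as a mass offset. A conventional search expects the fragments to carry the modification, although much of it has been lost. A hybrid search allows for both retention and loss and so appears the prudent choice, but it too finds fewer matches.

With TMT, fully labile searching gives about 30% more matches than conventional searching and a few percent more than hybrid. In unique phosphopeptides, expect about 10% over conventional and very little over hybrid.

The procedure is as follows.

1. Retain the usual TMT modifications, but remove phosphate from the variable modifications. Enable labile mode.
2. Specify offsets of 0, 79.96633, 159.93266 and 239.89899 Da on S, T and Y, allowing up to three phosphates.
3. Enable delta mass localization, with a fragment remainder of −18.01056 Da, the net result of adding phosphate and losing phosphoric acid. Specify no diagnostic or peptide remainder ions.
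4. Retain neutral loss removal, because water loss and the remainder have identical masses.
5. Report mass shifts as variable modifications, and filter to 1% FDR after Percolator validation.
6. Assign sites in a separate step, such as PTMProphet in lability mode without the phosphoric acid neutral loss. A summed offset does not locate the individual phosphates.

Whether multiply phosphorylated peptides are served as well as by a hybrid search remains an open question. Before processing the cohort, therefore, search several fractions with variable-to-offset splits of 3:0, 2:1, 1:2 and 0:3. Record matches, peptides and confidently localized sites, with singly and multiply phosphorylated peptides counted apart.

Select 0:3 when it leads with no loss of sites. Otherwise select the best hybrid, or the conventional search if it is ahead. Apply that configuration to every plex, and compare the tissues using reporter intensities for confidently localized sites.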